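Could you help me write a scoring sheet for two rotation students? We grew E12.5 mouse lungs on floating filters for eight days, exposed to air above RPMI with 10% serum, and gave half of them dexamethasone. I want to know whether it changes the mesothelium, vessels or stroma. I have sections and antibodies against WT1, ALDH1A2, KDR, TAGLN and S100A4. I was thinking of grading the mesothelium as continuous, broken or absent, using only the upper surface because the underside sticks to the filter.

Leave the mesothelial grade off the sheet for now. After this long in culture, WT1 and ALDH1A2 may not outline even an untreated lung, and choosing the upper surface does not solve that. Your students could end up grading normal explants as broken or bare. Both markers are affected, so accepting either one as positive is no remedy.

1. Stain several independent, untreated day-eight explants before defining normal. The evidence for these failures is thin and qualitative, and their onset and cause are unknown, so your own controls must decide.
2. Put uncultured E14.5 lung through the same processing and staining run. A proper outline there, with none in the explants, implicates culture. Failure in both means you should check the staining first.
3. Order EMCN for vessels. KDR is also unreliable in these cultures, even where endothelium persists. Keep TAGLN for smooth muscle and consider POSTN for fibroblast matrix, as both tend to resemble their in vivo patterns. S100A4 is usable for fibroblasts, but do not require its full embryonic distribution.
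4. Retain only markers that label the expected structures consistently across your controls.
5. Print this instruction on the sheet: "Missing, patchy or misplaced WT1 or ALDH1A2 is not by itself evidence of damage, poor technique or a drug effect." Unless your controls validate these markers, have the students enter "not assessable" and calculate no coverage. That entry leaves open whether the cells are still there.
6. Give the students coded control slides as a final check. If they score them as abnormal, rewrite the criterion or remove the marker before assessing dexamethasone.

If mesothelium is your main interest, use uncultured lungs from treated pregnancies. You could also fix explants at intervals from day zero to see whether the markers hold in shorter cultures, or validate an independent mesothelial lineage label.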